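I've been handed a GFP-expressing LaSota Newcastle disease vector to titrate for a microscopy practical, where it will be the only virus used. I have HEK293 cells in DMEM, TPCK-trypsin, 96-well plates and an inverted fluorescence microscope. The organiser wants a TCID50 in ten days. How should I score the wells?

Endpoint titrations often rely on an aftereffect of infection, and anything counted by its aftereffects is undercounted when they are faint. That catches people with LaSota vaccines on HEK293, where infection may merely round a few cells. Those constructs need Vero in VP-SFM, scored for aggregates and monolayer disruption, however well a reporter behaves.

The trouble requires the damage to be faint, though. My sample is the reporter itself, which clumps HEK293 cells and disrupts their monolayer by day 7, even though its glow can be weak there. No vaccine's titer will be inferred from it. I'll keep the HEK293, plate tenfold dilutions in eight replicates with the usual trypsin and mocks, and calculate TCID50 from the wells with clumps or a disrupted monolayer on day 7.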